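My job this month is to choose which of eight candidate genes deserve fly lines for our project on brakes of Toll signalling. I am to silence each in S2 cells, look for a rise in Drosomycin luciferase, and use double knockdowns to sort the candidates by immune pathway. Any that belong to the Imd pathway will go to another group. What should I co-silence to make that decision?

A Drosomycin signal can need Relish without needing Imd. That is so in at least one S2 stock, both when Spätzle induces the reporter and when Usp34 silencing raises it. If I sorted by Relish dependence, I could give away exactly the genes we want.

I'll therefore pair each candidate dsRNA with GFP, MyD88 or Imd dsRNA, keeping total dsRNA constant, and compare normalised signals. A rise that disappears with MyD88 silencing and survives Imd silencing needs the Toll adaptor, although that won't tell me where the candidate acts.

Other labs' experience with Relish is mixed, so I should see how our cells behave. I'll run GFP, Relish, MyD88 and Imd dsRNAs in triplicate with and without Spätzle, expecting MyD88 to block and Imd to spare. Separate wells without Spätzle must show that Relish and Imd dsRNAs suppress an Attacin A reporter given heat-killed E. coli for 4 h. A Spätzle signal lower with Relish than with GFP would then disqualify it as a negative control.

I'll order flies for the candidates whose rise needs MyD88 and not Imd.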